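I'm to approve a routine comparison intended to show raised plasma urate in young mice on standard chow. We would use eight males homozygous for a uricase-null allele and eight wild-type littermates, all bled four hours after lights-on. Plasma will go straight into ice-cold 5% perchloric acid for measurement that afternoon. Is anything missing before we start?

Sample decay is the obvious worry, but immediate cold acid and same-day measurement cover that.

More interesting is that we expect a metabolite to rise because its disposal is impaired. That can fail when a remnant of activity is enough for the job. It is probably why chow-fed ICR mice can show near-baseline urate four hours after one to three days of oral oxonic acid, a uricase inhibitor, even at 1.5 g/kg twice daily. Reports on that drug are mixed, and anyone using it should pilot the regimen and sampling time.

But that explanation requires some working enzyme, and homozygous nulls have none. There is no remnant to hold urate down, and no dose to wear off before bleeding. I see no reason to add a precursor or a time course. I'll approve the plan as written: ordinary chow, one bleed, and a direct comparison with littermates.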